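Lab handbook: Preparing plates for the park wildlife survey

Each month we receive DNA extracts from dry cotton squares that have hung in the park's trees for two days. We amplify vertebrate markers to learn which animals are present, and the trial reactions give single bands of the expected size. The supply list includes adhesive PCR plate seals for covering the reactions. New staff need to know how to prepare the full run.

These seals serve only as lids. Adhesive film causes persistent non-specific bands when it is used to collect airborne material for extraction. Our DNA comes from cotton, so seal the plates normally.

1. Load the reactions and controls in a clean hood, because trace DNA samples are easily contaminated.
2. Press a fresh seal firmly around every well to prevent evaporation.
3. Spin briefly to collect the liquid, then run the established program.
4. Check the products on the routine gel to confirm their size before library preparation.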